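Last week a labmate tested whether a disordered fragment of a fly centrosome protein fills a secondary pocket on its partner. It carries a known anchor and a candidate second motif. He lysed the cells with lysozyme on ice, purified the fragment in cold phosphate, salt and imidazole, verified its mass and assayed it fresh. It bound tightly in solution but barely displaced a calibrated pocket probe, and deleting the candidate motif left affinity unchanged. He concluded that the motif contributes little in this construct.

Tight binding with poor competition arises when an anchor holds a fragment on its partner while the probed pocket stays mostly vacant. The second motif may simply be a poor ligand there. Alternatively, urea, guanidine or heat may have disrupted local structure that positioned it, a defect that can persist after the treatment ends.

That alternative needs a denaturing step, and this preparation had none. The fragment stayed cold in ordinary buffers from lysis onward and was used fresh. Its verified mass also excludes loss of the motif by clipping. A general shortage of active protein would have weakened overall binding along with competition.

The ordinary reading therefore stands. The competition assay shows little occupancy of the pocket, and the deletion independently shows that the candidate adds little affinity. He should report the overall dissociation constants for both constructs and give the competition constant as a lower bound if displacement was too slight to fit. He has rightly limited his conclusion to this construct, and he can proceed without repurifying it.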